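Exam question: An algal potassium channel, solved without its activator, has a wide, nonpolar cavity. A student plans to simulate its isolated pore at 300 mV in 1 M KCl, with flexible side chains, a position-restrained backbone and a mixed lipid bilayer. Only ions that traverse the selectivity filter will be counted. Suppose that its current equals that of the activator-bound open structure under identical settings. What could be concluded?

Model answer: Leakage through the bilayer at high voltage could not explain the match, since only passages through the filter count. The real limitation is that the conformation is imposed. A test that prevents a system from reaching an alternative state gives no evidence against that state, and applying the same constraint to a control does not cure this.

The alternative here is a slightly narrower cavity from which water withdraws. Calcium-free BK reaches it only when its inner helices can move, and the algal pore might behave likewise. Its current could therefore be inflated, falsely suggesting that the activator is unnecessary for opening.

One could conclude only that the pore conducts when held in its deposited shape, because backbone restraints can give a closed channel an open channel's current. To go further, the student should hydrate both structures under restraint for about 50 ns, release them completely for at least 200 ns without voltage until water counts and helix distances plateau, and run five to ten free 1 µs replicas at 300 mV. Modest, reproducible compaction, with hydration and current well below the control's, would identify the relaxed pore as non-conducting.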